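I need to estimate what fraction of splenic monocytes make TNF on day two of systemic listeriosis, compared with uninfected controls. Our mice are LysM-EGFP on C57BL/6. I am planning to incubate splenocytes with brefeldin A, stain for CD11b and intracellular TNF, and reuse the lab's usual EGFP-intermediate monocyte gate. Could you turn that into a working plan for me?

Define your monocytes with Ly6C and Ly6G antibodies, and take EGFP out of the gating. Your usual gate relies on monocytes being dimmer than neutrophils, as they are in resting mice. During established Listeria infection, splenic cells of the two types fluoresce at much the same level. You would be comparing monocytes in the controls with a mixture in the infected animals. Both the numerator and denominator of your TNF fraction would be affected, so even a perfect cytokine stain could give a misleading answer.

1. Start with a pilot of about three mice per group, using the intended inoculum and the day-two harvest.
2. Incubate the splenocytes with brefeldin A as planned, treating all samples alike.
3. Stain for viability and surface CD11b, Ly6C and Ly6G. Order clone 1A8 for Ly6G. Do not substitute RB6-8C5, which stains monocytes as well as neutrophils and could blur the comparison.
4. Set aside an unfixed portion for reading EGFP. Fix and permeabilise the remainder and stain for TNF, including a control that lacks only the TNF antibody.
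5. Select live, single, CD11b-positive cells. Take the Ly6G-positive cells as neutrophils and the Ly6C-high, Ly6G-negative cells as inflammatory monocytes.
6. In the unfixed portions, overlay EGFP for these two gates, using one set of voltages that keeps the brightest cells on scale. A reporter gate would be defensible only if the populations resolved in both control and infected mice.
7. For each mouse, divide the number of TNF-positive monocytes by the total in the antibody-defined monocyte gate.

If you have older infection files without the subset antibodies, present those as TNF production by myelomonocytic cells. For the new experiment, put Ly6C and 1A8 in every sample and report the TNF-positive percentage of Ly6C-high, Ly6G-negative monocytes.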